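How can something plentiful escape a reliable test? Proteins with a lipid anchor are identified by their movement into detergent, but when they aggregate, a portion remains in the water and appears to have no anchor. The lipid has probably become inaccessible.

Amyloid fibrils offer another example. Grown with a polymer called an amphipol, they can be abundant under the electron microscope while their usual dye hardly glows, possibly because polymer occupies its binding grooves. Both assays need contact with a particular surface.

**Worked case**

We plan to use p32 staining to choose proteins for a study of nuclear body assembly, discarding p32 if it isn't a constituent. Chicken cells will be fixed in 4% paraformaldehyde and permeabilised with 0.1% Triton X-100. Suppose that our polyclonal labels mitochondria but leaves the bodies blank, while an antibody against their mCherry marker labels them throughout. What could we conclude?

The antibody stands where the detergent and dye stood, and the body's contents could conceal p32 as clumping or polymer might conceal those targets. We could discard a true constituent. Such misses do occur with p32, although masking is unproven. The marker stain establishes penetration without showing that p32 is recognisable.

We could conclude nothing about absence until the same polyclonal had been tried on bodies with independently visible p32. Remove roughly the first 75 residues to prevent mitochondrial import, add N-terminal GFP, and coexpress this with the marker. Stain identically with a far-red secondary, checking that diffuse fusion is detected. The overexpressed fusion tests detectability and doesn't prove native membership. Keep p32 listed as undetermined unless antibody signal follows GFP into the bodies.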